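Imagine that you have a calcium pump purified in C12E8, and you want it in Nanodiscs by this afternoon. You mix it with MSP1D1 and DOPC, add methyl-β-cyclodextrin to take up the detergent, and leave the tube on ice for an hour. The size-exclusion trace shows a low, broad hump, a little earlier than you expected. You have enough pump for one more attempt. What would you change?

Change the temperature. Prewarm the mixture for five minutes at 30 °C, mix in one mole of cyclodextrin per mole of detergent, hold it there for 10–15 minutes, and only then chill it. Ice seems reasonable because DOPC stays fluid below zero, but fluidity does not ensure good assembly. Cyclodextrin probably captures detergent faster than cold lipid can exchange, leaving fewer, less uniform discs. Do not count on a longer wait to compensate. The evidence comes from empty discs, so check your pump's peak shape and activity afterwards.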